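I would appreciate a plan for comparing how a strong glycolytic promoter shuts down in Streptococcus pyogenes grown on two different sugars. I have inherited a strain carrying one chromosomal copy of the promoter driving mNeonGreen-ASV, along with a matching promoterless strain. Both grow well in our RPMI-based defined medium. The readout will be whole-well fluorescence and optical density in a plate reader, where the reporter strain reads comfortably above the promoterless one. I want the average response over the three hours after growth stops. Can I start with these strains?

A degradation tag lets fluorescence follow shutdown by removing reporter, which also lowers the signal available beforehand. Whether that cost matters depends on the detector.

It becomes serious when imaging individual S. pyogenes cells by widefield. Single-copy mNeonGreen-ASV is almost invisible there, so the brighter, slower LDD variant is preferable. You are measuring whole wells and already have signal comfortably above background. Keep ASV and benefit from its faster decay.

Stay with the defined medium, because rich broth can mask the fluorescence. Run both strains on each sugar in replicate wells, and subtract promoterless fluorescence at matched density. In exponential phase, treat some wells with 100 µg/mL spectinomycin, provided the strain is susceptible, and others with water. Calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Expect roughly an hour and a half, although that estimate has a narrow basis and your own value should replace it.

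Repeat the block at arrest on each sugar. Untreated wells that stay brighter than their blocked partners indicate continued synthesis.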